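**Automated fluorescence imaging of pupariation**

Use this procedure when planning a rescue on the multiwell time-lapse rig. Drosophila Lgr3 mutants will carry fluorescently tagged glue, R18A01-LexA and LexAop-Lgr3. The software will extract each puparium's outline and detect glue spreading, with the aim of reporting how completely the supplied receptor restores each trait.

A quick report would blame absent spreading on inadequate receptor expression. However, R18A01-LexA carries an Lgr3 enhancer and itself impairs spreading.

1. Load Lgr3-normal, driver-only larvae beside driver-free siblings, because this isolates the construct's effect.
2. Export each trait separately, because outlines stay normal despite the interference.
3. Investigate coverage, dose and timing only if carriers spread normally, since interference otherwise hides rescue.
4. If carriers show the defect, remove R18A01-LexA and use the overlapping R48H10-GAL4 with UAS-Lgr3, which fully restores both traits.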